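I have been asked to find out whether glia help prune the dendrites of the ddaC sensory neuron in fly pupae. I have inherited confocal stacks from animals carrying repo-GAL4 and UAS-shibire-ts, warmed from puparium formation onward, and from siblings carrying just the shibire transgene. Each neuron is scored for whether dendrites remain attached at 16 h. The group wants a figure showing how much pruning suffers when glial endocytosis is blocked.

First I will cross repo-GAL4 to our background strain and warm those offspring beside fresh batches of both existing genotypes. The siblings lack the driver, so they cannot reveal what it does by itself. At pupal neuromuscular junctions, this driver can stall half or more without any shibire, while UAS-only animals look nearly normal. I don't know whether dendrites respond similarly, so I must measure it. I will report the experimental failure rate minus the higher control rate. If the driver accounts for most failures, I will backcross or replace it.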